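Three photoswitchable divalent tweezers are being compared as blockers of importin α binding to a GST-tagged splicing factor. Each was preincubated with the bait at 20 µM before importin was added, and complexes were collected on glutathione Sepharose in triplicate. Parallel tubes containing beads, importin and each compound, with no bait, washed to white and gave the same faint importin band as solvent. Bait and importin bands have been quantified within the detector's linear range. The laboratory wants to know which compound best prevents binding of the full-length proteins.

A hasty verdict would throw out these blots as resin artefacts and order a labelled peptide, losing weeks and discarding valid evidence about the whole proteins. Following the origin of a band shows why that is unnecessary.

The importin signal I has two sources, so I = B + kC. Here B is importin retained without bait, C is the amount of complex recovered, and k is the detector response. An inhibitor lowers C by covering the binding motif.

Trouble arises when a tweezer adsorbs to the resin. It may then raise B by tethering importin, or leave C high because little compound remains free. Both effects hide inhibition, and the comparison must then move to anisotropy titrations in solution. Here, however, the bait-free beads kept no colour and no additional importin with any compound. Neither sign of adsorption is present, so ordinary densitometry applies.

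1. Subtract the matching bait-free signal from each importin band. This leaves I − B = kC.
2. Divide by the bait signal G from the same lane to allow for differences in bead recovery. The result, Q = (I − B)/G, is proportional to the fraction of bait carrying importin.
3. Divide by the solvent value from the same blot. The detector constants cancel, leaving the fraction of binding that remains, f = Q(compound)/Q(solvent).
4. Calculate percentage inhibition as 100 × (1 − f) for each replicate, keeping any different illumination conditions separate.
5. Compare the means and their confidence intervals. Choose the compound with the greatest reproducible inhibition, and report a tie where the replicates cannot distinguish candidates.

The answer describes prevention of binding at 20 µM under these washing conditions. It does not supply an affinity, show that existing complexes can be broken, or establish activity in cells. Within those limits, the pull-down answers the laboratory's question.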